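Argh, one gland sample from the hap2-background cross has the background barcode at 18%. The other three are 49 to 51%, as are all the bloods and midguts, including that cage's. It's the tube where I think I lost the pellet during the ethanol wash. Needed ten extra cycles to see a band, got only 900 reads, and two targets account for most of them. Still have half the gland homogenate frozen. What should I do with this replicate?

Drop that library and re-extract from the frozen homogenate. A lost pellet, ten extra cycles and two targets dominating all point to PCR from a handful of template molecules, so the 18% tells you nothing about the biology. That cage's normal blood and midgut samples suggest the replicate itself is fine. Don't resequence or reamplify the old prep, since you would only measure the same few molecules again.

Mix the thawed homogenate well and use half if sporozoite numbers allow, or all of it if they were low. Stick with the method used for the other three, but add about 20 micrograms of glycogen or a coloured coprecipitant, spin again after the ethanol wash, and keep the supernatants until you know you have DNA. Check recovery against a good gland sample by parasite qPCR if you can, as total DNA will be mostly mosquito. Then run two separate PCRs at the normal cycle number, with a good sample and a water blank alongside.

If it amplifies normally and the duplicates agree, use it in place of the failed library. Make that call on quality before looking at the background barcode, though I'd expect it to come back near 50%. If it again needs many extra cycles, report three gland replicates, note that the fourth was excluded for low template, and keep that cage's blood and midgut data. With three agreeing this closely, I wouldn't repeat the feed unless an important hit is borderline.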